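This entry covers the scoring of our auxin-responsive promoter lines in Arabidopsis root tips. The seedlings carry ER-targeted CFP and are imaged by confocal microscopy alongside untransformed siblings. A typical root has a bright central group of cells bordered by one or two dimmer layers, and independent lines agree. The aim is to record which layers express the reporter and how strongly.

Protein held in the ER generally stays in its cell. ER-targeted mCherry constructs can also yield free protein that spreads through plasmodesmata, filling neighboring nuclei and cytoplasm. These lines use ER-targeted CFP, which stays confined, so score them normally.

1. Take thin, unsaturated sections at fixed settings, so that intensities are comparable.
2. Subtract each layer's untransformed background, because autofluorescence varies between tissues.
3. Count layers consistently above background as expressing, including dim ones, because their reporter was made there or inherited through division.
4. Report mean intensities by line, because insertion sites affect strength.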